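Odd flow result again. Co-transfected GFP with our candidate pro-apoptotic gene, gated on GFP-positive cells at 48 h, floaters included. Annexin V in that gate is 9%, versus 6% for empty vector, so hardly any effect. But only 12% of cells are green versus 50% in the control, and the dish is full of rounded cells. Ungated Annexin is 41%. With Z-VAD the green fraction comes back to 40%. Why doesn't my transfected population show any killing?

Your gene very likely is killing, and the GFP gate selects the survivors. Dying cells leak GFP or die before making much, so they land in the negative gate. The 41% ungated Annexin and Z-VAD rescue both fit caspase-dependent death.

For the next run:

- Harvest at about 12, 18 and 24 h, with Annexin and a viability dye, to catch dying cells while they're still green.
- Report ungated Annexin and absolute green cell numbers using counting beads, keeping shrunken cells in your scatter gate.
- Include empty vector with and without Z-VAD, at equal total DNA, to control for transfection toxicity.

If the green cells still vanish too early, use membrane-anchored GFP, which is retained better, or make the gene inducible so GFP accumulates first.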